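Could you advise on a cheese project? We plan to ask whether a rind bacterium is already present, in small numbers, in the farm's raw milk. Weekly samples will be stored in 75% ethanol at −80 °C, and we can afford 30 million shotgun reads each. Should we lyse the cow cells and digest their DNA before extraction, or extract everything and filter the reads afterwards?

Your choice turns on whether a treatment that kills cells also erases what you want to measure. Often it doesn't, because detection needs only a small, durable part of the specimen. Microscopists meet this when borohydride bleaches their antibody dyes, yet a similar dye attached to DNA stays bright, for unknown reasons.

Your harsh step is the ethanol. Assume that it leaves all bacterial DNA open to digestion, and you will extract everything, typically get over 95% cow reads, and perhaps wrongly rule out milk as the source.

Host depletion can still work after this storage, so start there. Pellet 4 mL of the mixture at 16,000 × g, drain thoroughly, resuspend in 200 µL of PBS, and complete HostZERO depletion before bead beating. The tolerance is unexplained and known for only one species, so pilot split samples with and without depletion, including unspiked milk and milk spiked before preservation. Sequence kit blanks too, since reagent DNA can mimic gains in Pseudomonadaceae and Corynebacteriaceae. Keep depletion if your organism's reads per million rise and clearly exceed background.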